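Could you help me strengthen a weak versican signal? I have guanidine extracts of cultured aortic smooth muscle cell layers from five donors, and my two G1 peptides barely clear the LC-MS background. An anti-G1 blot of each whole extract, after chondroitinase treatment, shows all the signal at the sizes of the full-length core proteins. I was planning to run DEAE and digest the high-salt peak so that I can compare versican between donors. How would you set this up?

Go ahead with DEAE. G1 peptides lose signal in the high-salt peak when proteolysis has separated much of the G1 from its glycosaminoglycan chains, as happens in aneurysm wall, because those fragments elute earlier. Your blots show G1 on full-length molecules, so it should travel with the chains and benefit from the cleanup.

1. Dialyse each extract into buffer containing 150 mM NaCl at pH 7.5, keeping it cold and adding protease inhibitors. Measure total protein and save an aliquot as the input.
2. Load the column and run a salt gradient. Collect the flow-through, the early peak at roughly 250–600 mM and the late peak at roughly 650–900 mM.
3. Set the actual pool boundaries from absorbance at 280 nm and a dimethylmethylene blue assay for glycosaminoglycans. Apply the same rule to every donor.
4. Desalt the late pool and measure its protein. Deglycosylate and trypsinise the pools and inputs identically.
5. Inject equal peptide amounts and quantify your two G1 peptides. The gain over input should be about f/p, where f is the fraction of versican recovered and p is the fraction of total protein recovered. If you kept 60% of the versican and 20% of the protein, for example, you would gain threefold. Expect plenty of other proteins to remain.
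6. Confirm recovery on the first preparation by blotting chondroitinase-treated input and fractions. Full-length versican should favour the late pool.
7. Compare donors using the late-pool G1 signals, scaled for the protein recovered in each pool and the amount loaded on the column. Process one extract in replicate to see how much variation the preparation adds.

You can keep your present peptides and use the high-salt pool as your assay sample.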